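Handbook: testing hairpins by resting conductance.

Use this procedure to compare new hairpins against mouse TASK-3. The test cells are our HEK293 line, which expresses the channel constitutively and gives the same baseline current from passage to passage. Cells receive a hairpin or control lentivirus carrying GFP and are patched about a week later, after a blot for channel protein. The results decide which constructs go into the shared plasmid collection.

Recording at one week can understate a knockdown in cultured granule neurons, which are still maturing electrically. This line has a steady baseline and undergoes no neuronal maturation, so keep the usual schedule.

1. Patch at about one week, because there is no developmental plateau to await.
2. Alternate hairpin and control cells, so that daily variation affects both equally.
3. Calculate G = ΔI/ΔV near rest and divide by capacitance, to allow for cell size.
4. Keep constructs that lower both conductance and channel protein, since agreement supports real silencing.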